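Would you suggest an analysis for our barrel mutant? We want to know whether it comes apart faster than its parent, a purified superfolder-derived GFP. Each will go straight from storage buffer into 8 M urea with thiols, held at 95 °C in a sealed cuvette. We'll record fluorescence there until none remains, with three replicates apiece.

Ordinary decay fitting will do. The complication with the parent GFP comes after dilution out of hot urea and thiols, when some 10–20% of the regained signal appears at the speed of chromophore maturation. That calls for a comparison with dithionite-reduced protein before assigning folding rates.

Your samples stay in hot denaturant throughout, so nothing refolds and there is no recovery to misassign. Fit each trace to an exponential decay plus a baseline, using a second exponential only if needed. Compare mutant and parent across the replicates, and report the constants as unfolding rates.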